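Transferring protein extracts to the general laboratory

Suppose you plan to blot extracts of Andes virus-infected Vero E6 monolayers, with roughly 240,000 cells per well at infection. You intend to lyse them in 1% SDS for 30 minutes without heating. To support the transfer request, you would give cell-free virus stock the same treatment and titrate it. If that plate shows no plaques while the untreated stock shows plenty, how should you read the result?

A blank plate of this kind arises when treatment brings free virus below the detection limit of direct titration. It does not certify cell extracts, and hantavirus-infected monolayers can remain infectious after this SDS treatment. Whether lysate shields virus or culturing simply exposes rare survivors is unknown. Follow these steps inside containment.

1. Remove the medium and apply 100 µl of 0.5% NP-40 substitute for 30 minutes at room temperature. Although milder than SDS, it leaves no detectable Andes virus in monolayers like these. Check that it suits your blot.

2. Treat your heaviest infected sample in triplicate, using the final buffer and exact protocol. This is the essential step, because success cannot be assumed across sample types, cell loads or buffer recipes.

3. Prepare PBS-treated infected cells, which show that virus survives the processing. Also spike processed uninfected lysate with a little virus, because retained detergent might suppress growth.

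4. Dilute the reagent about 25,000-fold over two rounds of 100-kDa ultrafiltration, so that the retained material can go onto living cells.

5. Culture that material on about 240,000 fresh cells for 7–9 days, then test the supernatant by immuno-plaque assay. Passage negative cultures further to give scarce survivors time to appear. Allow over two weeks overall.

6. Count negatives only if both controls grow virus, and reject the protocol if any treated replicate does. Record a pass or a fail, since multiplication in culture prevents you from calculating the fraction killed.

7. After a failure, try adding heat if the assay permits, or change reagent, and retest. Five minutes at 60°C in a preheated thermocycler leaves cell-free Andes virus undetectable, whereas 15 minutes at 56°C can leave survivors. The heat needed for lysates is not established.

8. Release extracts only after those exact conditions have passed and gained biosafety approval. Until then, handle them as infectious.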